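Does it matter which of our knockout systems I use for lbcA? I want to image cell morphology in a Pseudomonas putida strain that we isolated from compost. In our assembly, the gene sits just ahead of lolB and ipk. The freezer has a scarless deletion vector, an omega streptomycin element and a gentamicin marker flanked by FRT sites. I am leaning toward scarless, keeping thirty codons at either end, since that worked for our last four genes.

It matters here. Choose gentamicin, point it the same way as the operon, and skip the Flp step.

Your two downstream genes are essential. A scarless allele maintains translational coupling, but can still lose an internal promoter or make the RNA unstable, whatever terminal codons you save. You would then get only wild type back. Omega blocks transcription outright.

P. aeruginosa has the same gene order, and its lbcA has yielded to forward-facing aacC1, but neither to the reverse orientation nor to in-frame deletion. That is thin evidence from another species, and promoter readthrough is only the presumed reason, but it should outweigh your success at unrelated loci.

Check that your marker includes its promoter and has no terminator after the resistance gene. Leave lolB's start codon and ribosome-binding site untouched. Keep gentamicin in the counterselection plates, then exclude colonies retaining vector or intact lbcA. Flipping out the marker afterward could remove the promoter keeping them alive.

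Before trusting the images, compare lolB and ipk transcripts with the parent's and complement with lbcA alone.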